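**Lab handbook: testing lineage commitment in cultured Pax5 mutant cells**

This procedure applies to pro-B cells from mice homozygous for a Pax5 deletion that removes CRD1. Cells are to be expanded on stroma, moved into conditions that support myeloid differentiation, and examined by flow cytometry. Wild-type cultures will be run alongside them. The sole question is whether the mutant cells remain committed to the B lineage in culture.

Use homozygotes for this assay. Additional genotypes are needed when measuring how much CRD1 contributes to development in the mouse. Homozygous pro-B cells have about two to three times the normal Pax5, and placing the deletion over a null lowers the protein and worsens that defect. For commitment in culture, however, one and two copies give the same answer, so the extra breeding would not change your conclusion.

1. Establish homozygous and wild-type cultures in parallel, so that both have the same handling and time in culture.
2. Sort the pro-B cells before switching conditions, because contaminating myeloid cells could be mistaken for converted ones. Avoid relying on CD19, which severe mutants largely lack.
3. Transfer equal numbers into myeloid conditions, keeping some cells in pro-B medium to provide a baseline for each genotype.
4. Stain all cultures together for lineage markers, so that they can be read with the same gates.
5. Report whether the homozygous cells stay committed, using wild type as the reference, and keep the conclusion to commitment in culture.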